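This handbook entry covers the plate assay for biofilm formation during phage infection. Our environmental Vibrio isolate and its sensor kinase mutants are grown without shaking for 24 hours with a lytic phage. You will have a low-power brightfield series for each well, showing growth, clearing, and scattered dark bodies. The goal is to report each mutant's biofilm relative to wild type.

1. Include a matrix-null strain with and without phage, because lysis can produce large, matrix-free aggregates that uninfected controls never reveal.
2. Measure object areas in infected null and wild-type wells. Thresholding alone counts both kinds and can erase a mutant's deficit.
3. Apply one upper area limit that rejects aggregates but keeps mature biofilms. If none separates them, label matrix instead.
4. Confirm on fresh wells that the infected null reads almost zero and true colonies remain, since this filter has had little testing across species and phages.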